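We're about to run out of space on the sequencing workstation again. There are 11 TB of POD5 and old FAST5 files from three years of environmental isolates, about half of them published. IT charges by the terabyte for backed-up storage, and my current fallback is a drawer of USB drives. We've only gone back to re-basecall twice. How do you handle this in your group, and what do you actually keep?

I'd keep basecalled reads for everything, and raw signal only where you might realistically use it.

- Keep reads, assemblies, run reports and basecaller versions permanently on backed-up storage. Unaligned BAM preserves methylation calls.
- Keep signal for unpublished work until a year after publication, and longer for irreplaceable isolates or methylation projects. Convert retained FAST5 to POD5, which is usually smaller.
- Delete signal for published isolates once the reads are deposited and the freezer stock is viable. Start with R9.4.1 runs, where resequencing beats re-basecalling.

That could free nearly half your space. Ask IT about a cheaper tape tier for the rest, or deposit signal free at ENA, checking its current format requirements. USB drives are fine as a second copy, provided you verify checksums.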